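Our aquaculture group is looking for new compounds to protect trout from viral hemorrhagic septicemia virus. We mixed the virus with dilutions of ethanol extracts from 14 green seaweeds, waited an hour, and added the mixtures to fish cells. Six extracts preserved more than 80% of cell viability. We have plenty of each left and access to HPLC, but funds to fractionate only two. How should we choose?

The usual choice would be the two most protective extracts, but that risks rediscovering pheophorbide A. This chlorophyll breakdown product is common in green tissue extracts, and traces can account for all their protection against an enveloped virus, even in darkness.

Measure its mass fraction in each extract by HPLC at 650 nm against an authentic standard. Reports from different labs conflict, and seaweeds and fish viruses may behave differently, so titrate the pure pigment in three independent runs with your virus, cells and lighting. Fit fractional protection as P(c) = c^h / (EC50^h + c^h), where EC50 gives half protection and h is the slope.

For each dose, calculate c = dose × mass fraction, and subtract P(c) from measured protection. Dilute further wherever the prediction nears 100%.

Keep dose-dependent extracts that exceed 80% protection without harming uninfected cells and beat the prediction by more than the combined uncertainty. Take the two with the largest excess, and repeat the comparison on their fractions. That excess is unexplained activity, which may still come from known compounds.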